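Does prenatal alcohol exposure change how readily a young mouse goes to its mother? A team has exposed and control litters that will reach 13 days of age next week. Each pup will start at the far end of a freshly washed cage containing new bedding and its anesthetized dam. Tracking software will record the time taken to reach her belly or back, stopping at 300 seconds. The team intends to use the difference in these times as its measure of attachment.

Write a pup's arrival time as T = F + A, where F is time spent frozen and A is the remaining time taken to approach. The software records min(T, 300).

The team cares about A, but two things obscure it. If F exceeds 300, the record is the same whatever A would have been. If exposure changes F, a difference in fear appears as a difference in attachment. The design must therefore make F small.

On completely clean bedding, F may be large for most pups even though the dam is present. The likely cause is unfamiliar surroundings, so familiar odor belongs underfoot, wherever the pup stands. A single scented patch would attract the pup and distort A, so the odor must be uniform.

It follows that the team should evenly spread a mixture containing the litter's own soiled bedding, renewing it for each pup. Use 30 cc with 100 cc of clean corncob, giving 30/130, or about 23%, soiled material.

The argument does not determine that ratio, which is only a working value. Verify that most untreated pups move and arrive, and continue scoring F separately.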